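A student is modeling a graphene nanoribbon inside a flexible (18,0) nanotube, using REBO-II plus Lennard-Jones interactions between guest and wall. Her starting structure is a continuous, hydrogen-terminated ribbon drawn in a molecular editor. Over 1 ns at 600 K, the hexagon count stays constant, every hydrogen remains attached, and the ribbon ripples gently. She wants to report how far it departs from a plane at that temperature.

Question 1. When would firmly attached hydrogen be a problem in a simulation like this?

It is a problem when separate hydrocarbon molecules must fuse into a ribbon within nanoseconds. Standard C–H bonds block that reaction even at 3000 K. One then weakens them to about 3.8 eV, taking care to leave enough edge hydrogen to prevent curling into cages.

Question 2. Does her unchanging structure call for that adjustment?

No. Her ribbon was complete from the first frame, so nothing needs to fuse. Intact rings and C–H bonds are what she should expect at 600 K. Weakening the bonds would only distort the edges of the structure she wants to measure, so she should keep the standard parameters.

Question 3. How should she obtain her result?

She should discard the equilibration period, fit a plane to the ribbon atoms in each remaining frame, and calculate their mean absolute distance from it. She can then average over time and estimate uncertainty from independent runs. She should use unminimized frames, because thermal rippling is part of the quantity she wants.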